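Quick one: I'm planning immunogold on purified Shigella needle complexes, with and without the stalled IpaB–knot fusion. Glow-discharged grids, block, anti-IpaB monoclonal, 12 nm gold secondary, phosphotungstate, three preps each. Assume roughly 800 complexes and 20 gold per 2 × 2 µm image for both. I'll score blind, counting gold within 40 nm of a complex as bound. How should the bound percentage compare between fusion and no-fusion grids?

I'll start with how often gold would score as bound by chance. There are 800 complexes in 4 µm², or 200 per µm², so their typical spacing is only about 70 nm. Even treating each as a point, a 40 nm radius encloses about 0.005 µm², and the zones add up to the area of the whole image. Allowing for random overlap, they cover 1 − exp(−1), or about 63%, of the grid.

Real complexes are roughly 70 to 80 nm long and 25 nm across the base. Adding a 40 nm margin gives roughly 0.013 to 0.015 µm² each, bringing coverage to around 90 to 95%. Clumping would lower that somewhat, but almost any stray gold particle will still land near a complex.

Now I set the specific signal against that background. If half the gold on fusion grids were truly attached, the score would rise from about 93% to 96 or 97%. With 20 gold per image, that is less than one extra bound particle. Nor can gold abundance distinguish the samples, since both have the same count, enough to label at most 2.5% of complexes. Blind scoring cannot restore the lost range, and shrinking the cutoff helps only so far, because two antibodies and the gold can span 20 to 30 nm.

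I therefore expect high, nearly identical bound percentages, roughly 90% or more on both grids, even if the fusion is specifically labelled. I would dilute the complexes about 40-fold, to around 20 per image, bringing chance association to roughly 7%, and collect more fields. I would then score gold at needle tips and bases separately, report the fraction of complexes labelled, and compare each image against randomised gold positions. Exposed, stalled IpaB should then appear as tip enrichment above both chance and the no-fusion control.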